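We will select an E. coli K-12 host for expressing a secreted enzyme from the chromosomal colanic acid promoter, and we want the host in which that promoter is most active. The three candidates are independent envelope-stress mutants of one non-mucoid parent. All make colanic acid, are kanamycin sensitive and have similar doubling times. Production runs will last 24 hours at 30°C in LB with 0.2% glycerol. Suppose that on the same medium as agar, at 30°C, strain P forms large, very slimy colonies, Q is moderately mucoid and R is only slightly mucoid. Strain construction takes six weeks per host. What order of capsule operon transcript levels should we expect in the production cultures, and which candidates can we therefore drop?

The ranking comes from colonies on agar, while the enzyme will be made in what I take to be shaken broth. Sliminess reflects how much hydrated polymer accumulates outside the cells. That depends on transcription, but also on sugar nucleotide supply, export, chain length and whether the polymer stays attached.

Several possible distortions look minor. Medium and temperature match production, so neither should reorder the strains. Similar doubling times make it unlikely that P just grows more. Another polysaccharide could add slime, but all three make colanic acid and share a non-mucoid parent, so it is the natural explanation. Kanamycin sensitivity helps with construction and says nothing about the promoter.

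The independent mutations are harder to dismiss. Envelope lesions can activate the Rcs system while also changing the availability of precursors, the lipid carrier or the export machinery. R could therefore transcribe the operon strongly and still make little slime, whereas P could turn moderate transcription into abundant polymer. The enzyme would benefit from the transcription without needing the polysaccharide pathway.

Growth on a surface matters too. Rcs responds to the state of the envelope, which differs between a crowded, drying colony and a liquid culture. One mutant might need that extra stress to switch on, while another stays active anywhere. These are only possibilities, but nothing given excludes them, and a wrong choice costs six weeks when measuring the existing strains costs days.

My weak expectation is P above Q above R, but I would drop none of them on that basis. I would grow all three in triplicate under production conditions and measure wza, the first gene of the operon, by quantitative RT-PCR in late exponential phase and at 24 hours, then build in the host with the highest sustained level. I am unsure of the order, and confident that this short delay is worth accepting.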